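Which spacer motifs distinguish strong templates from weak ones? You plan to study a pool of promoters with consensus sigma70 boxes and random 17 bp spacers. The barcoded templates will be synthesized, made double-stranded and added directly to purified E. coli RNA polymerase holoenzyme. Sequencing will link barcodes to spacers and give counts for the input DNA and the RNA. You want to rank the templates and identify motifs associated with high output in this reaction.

These templates never pass through cells. The same promoter design, cloned on a reporter plasmid in E. coli, can give a skewed set of colonies, bright and dim alike, and then needs promoterless and suboptimal-spacer libraries as cloning controls. Here no variant has to survive in a host to be counted, so the usual comparison of strong and weak templates applies.

1. Assign barcodes to spacers, dropping ambiguous assignments and templates with too few input reads to measure reliably.
2. Divide each template's share of RNA reads by its share of input DNA reads. This accounts for uneven abundance after synthesis.
3. Confirm that replicate reactions agree, then rank templates by that ratio.
4. Compare motif frequencies at each position between the strong and weak groups, using the input pool as background.

If the rankings are noisy, check read depth and RNA quality as you would in any transcription assay. Go ahead without the cloning controls, and report the motifs as associated with output under your reaction conditions.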